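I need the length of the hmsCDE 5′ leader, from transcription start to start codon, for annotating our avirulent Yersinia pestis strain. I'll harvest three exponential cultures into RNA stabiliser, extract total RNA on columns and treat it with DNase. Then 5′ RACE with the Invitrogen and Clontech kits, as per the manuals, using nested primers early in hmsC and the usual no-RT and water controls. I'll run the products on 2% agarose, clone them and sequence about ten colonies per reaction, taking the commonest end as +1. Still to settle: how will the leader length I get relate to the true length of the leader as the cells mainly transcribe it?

Both kits mark wherever the cDNA ends, by tailing or template switching, so neither distinguishes a primary triphosphate end from a cleaved end or a reverse transcriptase stop. For that to change my answer, though, one particular false end would have to outnumber the real start across the cultures.

Little here favours that. Stabiliser limits breakdown during harvest, and random breaks give scattered shorter clones that seldom share a position. With primers early in hmsC, the enzyme probably has only a few hundred bases to copy, so most extensions should reach the end. A dominant structural stop would also have to recur under both kits' conditions. Efficient processing in the cell to a stable product could fool both, but that is a special case, and nothing given about this operon points to it.

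The measured leader should therefore match the main transcribed leader to within a nucleotide or two. I expect a main band and a cluster of clones at one position, with a few shorter stragglers. The small uncertainty comes chiefly from the junction, where added bases can be indistinguishable from genomic Gs. About ten clones per reaction is enough to find a dominant start, though minor ones may be missed.

I'll take the shared commonest end as +1, count through the base before the start codon, and annotate that as the leader mapped by 5′ RACE.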